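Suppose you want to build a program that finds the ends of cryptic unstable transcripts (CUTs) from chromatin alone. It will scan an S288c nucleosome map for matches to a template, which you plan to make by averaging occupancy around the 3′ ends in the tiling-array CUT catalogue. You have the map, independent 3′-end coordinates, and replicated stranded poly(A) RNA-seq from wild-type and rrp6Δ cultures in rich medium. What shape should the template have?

Begin with how an entry gets listed. It passed one assay's threshold for accumulating without Rrp6, which does not ensure that it will pass another. If a fraction f fails a retest, the average at position x is

M(x) = (1 − f)C(x) + fU(x),

where C and U are the confirmed and unconfirmed means. With C flat, a trough of depth d in U appears in M at depth fd. Thus M cannot distinguish a shallow trough everywhere from a deep one in a few entries. For this catalogue f is about 0.2, and that fifth does dominate the mild 3′ dip. Your template needs C, so you need a label for each entry.

The labels follow from the definition of a CUT. Scale coverage to ten million mapped reads to remove depth differences, average replicates, and form (rrp6Δ + 1)/(wild type + 1) per nucleotide, the ones preventing division by zero. Transcripts are continuous, so segment with a hidden Markov model, for example a background state and nine identical sequential states targeting at least roughly twofold elevation.

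Other things also raise the ratio, so delete calls due to snRNAs, snoRNAs, rRNAs or genotype differences, and entries overlapping them. Merge same-strand calls within 450 bp. Drop those below 100 nucleotides or in the lowest third of nonzero mean mutant coverage. An overlap of at least 25% of either length confirms an entry.

Now compute C and U in 500 bp windows at both ends, and compare coverage and fold change. If unconfirmed entries are expressed yet barely stabilised, as expected, misclassification is the leading explanation. If particular ones are merely faint, they may be missed CUTs.

Replot using your independent ends, then without entries near gene ends. If the groups converge, boundaries or neighbours are implicated. If a trough emerges in C, test that as your template. If C stays flat, abandon the trough template and locate the ends from RNA data.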